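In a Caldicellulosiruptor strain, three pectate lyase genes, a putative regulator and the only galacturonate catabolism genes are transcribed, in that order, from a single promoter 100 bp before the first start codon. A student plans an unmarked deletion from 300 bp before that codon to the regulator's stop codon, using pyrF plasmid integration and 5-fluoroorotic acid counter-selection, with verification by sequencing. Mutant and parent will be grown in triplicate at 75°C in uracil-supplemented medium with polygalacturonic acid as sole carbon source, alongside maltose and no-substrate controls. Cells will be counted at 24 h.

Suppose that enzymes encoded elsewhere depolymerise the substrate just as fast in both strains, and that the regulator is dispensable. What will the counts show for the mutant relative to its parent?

Genes in an operon depend on their shared promoter, so an intact coding sequence is useful only if transcription still reaches it. Plasmid integration followed by 5-fluoroorotic acid counter-selection leaves an unmarked junction, with no cassette to supply a replacement promoter. This deletion begins 300 bp before the first start codon and therefore removes the only promoter, at 100 bp. The galacturonate catabolism genes will remain, and sequencing will confirm the intended deletion, but they will be essentially silent.

Enzymes encoded elsewhere will still break down polygalacturonic acid, but the mutant will be unable to use the galacturonate released. Its 24 h count should therefore be far below the parent's, at or near the no-substrate control. Both strains should grow similarly on maltose, and the added uracil covers their pyrimidine requirement.

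This defect could easily be mistaken for evidence that the lyases are needed. To test them, retain the promoter and the first catabolic gene's ribosome-binding site, delete only the intended genes, and confirm downstream transcription by RT-qPCR.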